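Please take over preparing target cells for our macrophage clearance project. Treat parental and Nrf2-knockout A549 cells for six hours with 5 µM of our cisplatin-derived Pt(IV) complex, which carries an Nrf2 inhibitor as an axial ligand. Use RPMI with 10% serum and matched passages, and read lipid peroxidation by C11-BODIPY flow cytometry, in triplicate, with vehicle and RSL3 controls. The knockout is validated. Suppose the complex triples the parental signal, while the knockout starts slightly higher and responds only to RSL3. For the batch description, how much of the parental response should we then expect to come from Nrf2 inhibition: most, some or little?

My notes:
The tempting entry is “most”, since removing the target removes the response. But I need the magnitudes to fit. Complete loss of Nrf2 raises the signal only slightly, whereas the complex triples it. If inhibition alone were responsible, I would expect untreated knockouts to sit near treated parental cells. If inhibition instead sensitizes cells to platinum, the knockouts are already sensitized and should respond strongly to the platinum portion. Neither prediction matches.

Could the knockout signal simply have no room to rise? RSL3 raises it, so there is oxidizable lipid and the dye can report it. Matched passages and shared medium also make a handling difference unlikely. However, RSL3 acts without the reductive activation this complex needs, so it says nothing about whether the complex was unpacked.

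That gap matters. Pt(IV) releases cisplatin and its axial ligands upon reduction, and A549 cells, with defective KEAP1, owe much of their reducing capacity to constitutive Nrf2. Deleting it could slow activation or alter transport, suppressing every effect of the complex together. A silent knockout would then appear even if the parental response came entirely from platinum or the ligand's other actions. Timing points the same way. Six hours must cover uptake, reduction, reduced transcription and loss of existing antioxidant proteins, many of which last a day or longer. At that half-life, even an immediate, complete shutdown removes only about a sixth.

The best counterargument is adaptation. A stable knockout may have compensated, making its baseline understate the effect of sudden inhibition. I cannot exclude that, and a single short-lived protective protein could defeat the timing argument. Does anything we are measuring distinguish a missing target from a drug that was never released? Nothing does, so I will enter "threefold rise in parental cells, absent in the knockout at six hours, Nrf2 contribution undetermined".

Poor activation is itself only a risk. Labs disagree about whether Pt(IV) drugs need glutathione, and at least one is reduced in cells mainly by protein cysteines. That finding rests on limited experimental evidence and could not be reasoned out, and it means glutathione levels cannot stand in for a release measurement.

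Alongside the requested batch, I will treat both lines with free cisplatin, which needs no reduction. A knockout that responds to it but not to the complex would point to a delivery or activation problem. The deciding check will be total platinum and released ligand in each genotype. Only if uptake and release are comparable will I read the lost response as support for Nrf2 dependence.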